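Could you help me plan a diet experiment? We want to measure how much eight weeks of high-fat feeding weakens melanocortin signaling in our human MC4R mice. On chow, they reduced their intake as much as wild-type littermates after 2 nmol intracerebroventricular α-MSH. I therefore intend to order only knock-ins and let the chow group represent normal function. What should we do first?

You could report a healthy baseline and no diet effect, and be wrong about both. Nanomole α-MSH can drive a full response despite substantially reduced sensitivity.

Keep the littermates, and titrate to the lowest amount that consistently curbs their eating. Around 40 pmol is a tentative starting point. Before changing diets, compare genotypes using vehicle, your chosen amount, and five times as much α-MSH, testing the genotype-by-dose interaction. If knock-ins fall behind only at the lower amount, your chow group is already less sensitive. Carry both doses into the diet experiment.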